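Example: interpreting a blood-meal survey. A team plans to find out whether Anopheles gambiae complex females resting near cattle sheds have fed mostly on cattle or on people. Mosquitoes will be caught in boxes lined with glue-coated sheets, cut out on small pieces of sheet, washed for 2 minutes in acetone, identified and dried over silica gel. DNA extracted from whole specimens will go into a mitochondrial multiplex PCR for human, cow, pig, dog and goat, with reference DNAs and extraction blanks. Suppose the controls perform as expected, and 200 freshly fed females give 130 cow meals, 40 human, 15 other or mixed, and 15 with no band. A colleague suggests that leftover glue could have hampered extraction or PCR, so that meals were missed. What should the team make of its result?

The telling figure is the number of specimens with no band. All 200 females were freshly fed, so any meal lost entirely to poor extraction or inhibition shows up as a failure, and there are only 15, or 7.5%. The reference DNAs never touched glue and cannot clear it of suspicion, but 185 specimens that did touch it amplified. A failure rate this small is unremarkable for field material, where some meals are small, partly digested or taken from hosts outside the panel.

Could glue nevertheless have changed which host comes first? Take the worst case, in which it caused every failure and every missed meal was human. Human meals would rise from 40 to 55, against 130 from cattle. Even adding all 15 other or mixed meals to the human side gives only 70. Partial inhibition might hide the weaker component of an occasional mixed meal, but those females would still have fed on the host detected. Glue also sticks to a mosquito regardless of what she ate, so there is no reason for it to fall mainly on those that bit people. It cannot explain a gap of 90 meals, and the samples do not need re-extracting.

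The team should report that fed females resting near these sheds had fed mostly on cattle. Cow meals made up 65% of all specimens and 70% of identified meals, compared with 20% and 22% for human meals, a ratio of about three to one.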